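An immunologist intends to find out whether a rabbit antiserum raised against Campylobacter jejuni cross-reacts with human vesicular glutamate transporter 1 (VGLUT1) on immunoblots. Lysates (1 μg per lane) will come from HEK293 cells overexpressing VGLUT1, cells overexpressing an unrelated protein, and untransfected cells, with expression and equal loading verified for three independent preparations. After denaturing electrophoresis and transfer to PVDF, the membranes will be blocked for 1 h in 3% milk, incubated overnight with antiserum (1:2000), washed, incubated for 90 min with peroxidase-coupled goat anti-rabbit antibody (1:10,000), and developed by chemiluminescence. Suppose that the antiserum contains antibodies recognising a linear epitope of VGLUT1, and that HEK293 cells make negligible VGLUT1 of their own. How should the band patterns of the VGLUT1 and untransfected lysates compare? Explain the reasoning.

The VGLUT1 lysate should show a band that the untransfected lysate lacks. A linear epitope survives denaturation, so the cross-reacting antibodies can bind the transferred protein and be detected by the anti-rabbit conjugate. The band should lie at roughly 60 kDa and may be broad, as is common for a glycosylated membrane protein.

A whole antibacterial serum contains many specificities, however, and some may recognise ordinary HEK293 proteins. Antibodies to bacterial GroEL, for example, could bind human HSP60, which migrates in the same region. To conceal VGLUT1, such a band would have to overlap it and be much stronger. With only 1 μg of lysate and an overexpressed target, that is unlikely. Host proteins will also contribute equally to the equally loaded lanes, so VGLUT1 adds signal above any shared background.

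The expected difference therefore holds. Both lysates may show the same background bands, but only the VGLUT1 lysate should have additional signal at the transporter's position. The unrelated-protein lysate should resemble the untransfected one, excluding a general effect of overexpression.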